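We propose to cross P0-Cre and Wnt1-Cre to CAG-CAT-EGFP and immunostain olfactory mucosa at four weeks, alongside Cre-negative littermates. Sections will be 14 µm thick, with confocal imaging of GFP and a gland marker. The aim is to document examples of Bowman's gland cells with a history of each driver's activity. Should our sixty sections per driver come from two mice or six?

**Review.** Glandular autofluorescence is the obvious concern, but the Cre-negative littermates cover it.

Both crosses also rely on a single indicator, and tests built that way can agree on an absence that neither could have disproved. CAG-CAT-EGFP can miss postnatal receptor neurons with both drivers, even beside labelled cells, although P0-Cre with ROSA26-lacZ marks some. Findings vary between laboratories, so anyone interpreting negatives should check recombination and expression, and compare reporters.

That error, however, requires a conclusion drawn from unlabelled cells. This proposal seeks only positive examples in glands, where the reporter is known to give signal. Neurons may well be missed, but that cannot undo a labelled gland cell.

Keep the crosses as proposed. Use six mice per driver, since animals are the replicates, and space each animal's ten sections widely, because labelling comes in scattered patches.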